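Delete a loop from a DNA-copying enzyme, watch activity collapse, and you might call the loop essential. Yet the customary deletion can also remove a hinge residue that touches the DNA. Put that single residue back, and the enzyme can work without the rest.

Pharmacologists meet a similar trap in the kinase BRAF. A mutation intended to stop it pairing also weakens its hold on certain drugs, probably because the pairing surface and drug pocket change shape together. A fading drug response then exaggerates the need for pairing. Each alteration takes away more than its designer asked.

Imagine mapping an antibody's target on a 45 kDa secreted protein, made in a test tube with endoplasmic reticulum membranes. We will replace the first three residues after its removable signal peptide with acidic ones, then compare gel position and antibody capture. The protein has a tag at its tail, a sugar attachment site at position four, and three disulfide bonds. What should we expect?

This change lands beside a second working part, and crowded parts are hard to disable separately. Like the hinge or the drug pocket, the sugar site is supposed to be spared. If it fails, and the antibody needs that sugar, the three residues will get too much credit.

Expect either outcome, because findings differ between laboratories. Acidic residues here can block sugar attachment even with the site intact and the signal peptide properly removed, leaving the protein 2–3 kDa lighter. Check with the sugar-removing enzyme Endo H, which should shift the normal protein but leave a bare mutant unmoved. Also change the site's asparagine to glutamine in both proteins, run these sugar-free standards alongside, and compare antibody capture between them.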